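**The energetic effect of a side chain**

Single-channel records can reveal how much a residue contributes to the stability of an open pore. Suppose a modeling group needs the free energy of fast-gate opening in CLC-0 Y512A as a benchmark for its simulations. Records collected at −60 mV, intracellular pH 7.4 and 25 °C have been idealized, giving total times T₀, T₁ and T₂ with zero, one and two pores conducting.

The free energy is ΔG = −RT ln[Po/(1−Po)], provided Po describes the fast gate alone. The raw totals do not meet that condition. Although Y512A suppresses inactivation, its slow gate still shuts both pores frequently. Deleting visible gaps is insufficient, because some slow closures last under 200 ms and merge with the tail of the fast closures.

The resulting error can rival the energy being sought. By calculation, if slow closures fill 10% of the analyzed time, a true Po of 0.60 appears as 0.54, and ΔG shifts from about −1.0 to −0.4 kJ/mol.

Begin, therefore, with a semilogarithmic plot of the cumulative zero-current dwell distribution. Fit its initial straight portion to obtain τ₀, typically near 10 ms here. Discard every zero-current event longer than about 5τ₀ in its entirety. Calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂) from what remains, and then convert it to energy.

Because the cutoff is a convention, report how ΔG varies between 4τ₀ and 10τ₀. Where the question does not concern residue 512 itself, C212S offers a much cleaner background.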